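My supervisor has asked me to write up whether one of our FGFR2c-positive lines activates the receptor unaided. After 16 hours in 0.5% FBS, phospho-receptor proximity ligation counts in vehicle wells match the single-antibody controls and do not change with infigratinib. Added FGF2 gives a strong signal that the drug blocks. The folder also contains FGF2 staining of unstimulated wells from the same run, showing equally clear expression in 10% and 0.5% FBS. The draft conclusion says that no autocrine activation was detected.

Autocrine signal requires the cells' own ligand to be present during the assay. Overnight starvation can lower FGF2 and erase that signal even while added ligand works, in which case I would need to test in 10% serum with starved wells alongside. Results vary among cell types, and some loops continue without serum, so the thing to check is ligand expression.

Here it is unchanged between conditions. Starvation has not taken the FGF2 away, and the receptor responds normally. I will keep the conclusion, state the culture conditions, and include the staining.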